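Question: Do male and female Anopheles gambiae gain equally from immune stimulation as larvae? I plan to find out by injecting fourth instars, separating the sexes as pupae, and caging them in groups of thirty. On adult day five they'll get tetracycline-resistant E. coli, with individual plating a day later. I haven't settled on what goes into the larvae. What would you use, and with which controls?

Best answer: You can only compare the size of two benefits if your treatment still delivers one when you look, and you will be looking long after a single dose. Responses often wind down once their cause has been cleared away. Two groups that really differ can then appear identical, because both are back at baseline.

For you, the delay includes pupation. Pick a readily degraded stimulus, and you could report that sex makes no difference when you have simply protected neither sex.

Heat-killed E. coli carries exactly that risk, since it leaves adults essentially unprotected. Live E. coli brings loads down by about 60% in females and 80% in males. The explanation is probably survival of the stimulus through metamorphosis, because indigestible microspheres protect as well.

Use fresh, live, tetracycline-sensitive E. coli, about 34,000 colony-forming units in 69 nL, and plate challenged adults on tetracycline. Test the treatment-by-sex interaction over at least three trials, with ten or more adults per treatment and sex. Besides untreated and LB controls, include culture killed at 95°C for ten minutes and 1 µm carboxylate-modified beads at 0.2% solids in PBS. That pair should indicate whether each sex needs a stimulus that stays.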